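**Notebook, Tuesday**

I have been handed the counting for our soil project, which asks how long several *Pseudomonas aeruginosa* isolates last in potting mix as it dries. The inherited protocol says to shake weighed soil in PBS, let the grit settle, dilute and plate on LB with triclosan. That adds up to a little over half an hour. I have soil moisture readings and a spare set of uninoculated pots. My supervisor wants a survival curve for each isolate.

First I must swap the triclosan plates for Vogel–Bonner minimal (VBM) agar. All that shaking and settling happens in PBS, and afterward this species can be perfectly viable yet grow poorly on LB-triclosan, resistant though it normally is. I would be recording those missing colonies as deaths from drying.

Could I just scale the numbers up? I don't think so. Each isolate may lose a different fraction, and sparse plates seem to suffer more, so I could distort both the ranking and the curves.

My fallback is to keep triclosan and do the extraction and all dilutions in cold LB broth, fast enough to avoid growth.

I know of no validation in soil, so I will run three separate cultures per isolate through my exact schedule in each liquid. I want selective counts divided by plain LB counts to come out near one. Soil organisms may well grow on VBM, so I will also plate the uninoculated pots. Once both checks pass, I can start sampling, watching for steady tenfold steps between dilutions.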